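When you estimate irrigation by assimilating surface soil moisture into a land surface model, assuming a constant application rate can distort seasonal totals. In VIC model simulations of heavily irrigated Nebraska cropland observed at 6 a.m., pulsed watering leaves the soil wetter than the same amount applied continuously. A retrieval that assumes continuous watering compensates with extra water. In that setting, expect totals about half too high for daily morning watering and about a third too high for twice-weekly watering. Weekly correlation stays excellent, so it will not warn you.

The schedule mismatch causes this error. Small moisture differences matter in this system, where an offset beyond 0.01 cm³/cm³ shifts seasonal irrigation by over a fifth. Lower evaporation is one possible reason for the wetter soil, though much of the morning effect could instead come from observing freshly watered ground.

Either way, give your ensemble members, or particles, the true watering hours and days. In this VIC setting, that removes most of the bias, typically leaving about 15% or less with satellite-like noise and sampling. Use assimilation windows of about 24 days, which reduce bias from noise compared with 10-day windows but do not repair a wrong schedule.

An overestimate alone does not prove that your timing is wrong. Noise can inflate estimates under the correct schedule, especially when irrigation is less than about four times rainfall. Model–satellite moisture offsets also commonly exceed 0.01 cm³/cm³, so check for them over comparable unirrigated land.

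A constant rate is still right when watering really is nearly continuous. In the setting above, it also suffices for tracking relative week-to-week changes.

The timing effect's size and direction are not established in other settings, and results differ between labs, so check it in your own model. Apply equal water continuously and on each plausible schedule, and compare mean moisture at your observation times. Run once more with a different total to get the sensitivity S = Δmoisture/Δirrigation. For a roughly linear response, the irrigation error is (moisture under the plausible schedule − moisture under the constant rate)/S.

If that error is tolerable, keep the constant rate. If it is too large in either direction and the schedule is unknown, repeat the retrieval across plausible schedules and report the spread. Wherever timing matters, make it your priority to learn when the fields are watered and give your particles that schedule.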